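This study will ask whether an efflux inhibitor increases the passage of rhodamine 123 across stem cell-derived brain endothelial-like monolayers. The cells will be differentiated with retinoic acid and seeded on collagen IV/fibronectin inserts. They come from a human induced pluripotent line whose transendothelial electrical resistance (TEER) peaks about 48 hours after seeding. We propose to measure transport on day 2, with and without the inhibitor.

**Assay day.** A day-2 assay is premature for mouse ESC-D3 cells differentiated with retinoic acid. They are below half their final resistance on day 3 and need about a week to plateau near 400 Ω·cm². Our cells are human and peak at about 48 hours, so day 2 already catches their tightest period. Holding them for a week could miss it.

**Insert selection.** On day 2 we will measure resistance, subtract a coated cell-free blank and multiply by membrane area. Inserts meeting the line's usual acceptance criterion will be randomly assigned to inhibitor or vehicle. Sister inserts will receive fluorescein to check leakage.

**Outcome.** We will add rhodamine 123 above the cells and sample below at fixed intervals. Apparent permeability will be the rate of dye accumulation divided by the product of membrane area and starting concentration.

**Comparison.** We will calculate the inhibitor-to-vehicle permeability ratio for each independent differentiation and report the geometric mean with its confidence interval. Transport will be measured at 48 hours, as proposed.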